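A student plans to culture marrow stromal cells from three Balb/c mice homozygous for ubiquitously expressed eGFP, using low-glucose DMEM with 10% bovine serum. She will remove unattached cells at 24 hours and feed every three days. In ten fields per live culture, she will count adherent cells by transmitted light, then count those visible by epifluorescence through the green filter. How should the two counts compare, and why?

The green channel reports any light that passes the filter, so it is worth asking what a cell without eGFP would look like. Marrow cultures contain many adherent macrophages, whose flavins and lysosomal contents autofluoresce, and with a long exposure these could be scored as positive. That signal is usually dim and granular, though, whereas eGFP gives a much brighter, diffuse glow through cytoplasm and nucleus. Autofluorescence would matter only if expression were very weak or largely lost, which is unlikely in fresh cultures from homozygous, ubiquitously expressing mice. A nontransgenic culture at the same exposure would show her where that floor lies.

Real signal could also be hidden. Riboflavin and serum in the medium add green background, and very flat stromal cells put little cytoplasm in the light path. This might cost her a few faint cells, but the thicker region around the nucleus normally remains visible. If contrast is poor, she can count in warm buffered saline. The cells are alive and unfixed, so soluble eGFP has no reason to leak out or be denatured.

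Finally, ubiquitous promoters are not equally active in every cell, and some silencing can occur. It would have to affect a sizeable share of the adherent population to separate the counts, and nothing here suggests that. Red cells, which can be dim or negative, are mostly removed by the medium changes.

She should expect the two counts to be nearly equal, with the fluorescent count perhaps slightly lower because of a few dim or dying cells. Every cell comes from a mouse carrying the transgene and makes its own eGFP, which needs no added substrate and is replenished as cells divide. The agreement will show that the adherent cells are labeled, but it will not identify them as stromal, since macrophages from these mice will be green too.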